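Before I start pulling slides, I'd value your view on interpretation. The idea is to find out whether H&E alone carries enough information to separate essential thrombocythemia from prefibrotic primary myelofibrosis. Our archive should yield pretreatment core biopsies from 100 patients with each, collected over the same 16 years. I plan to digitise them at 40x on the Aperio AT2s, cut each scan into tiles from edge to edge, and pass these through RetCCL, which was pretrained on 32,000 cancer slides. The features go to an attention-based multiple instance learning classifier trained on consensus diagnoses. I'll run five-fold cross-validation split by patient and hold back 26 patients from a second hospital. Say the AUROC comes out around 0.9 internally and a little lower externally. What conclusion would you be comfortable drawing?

I'd be comfortable concluding that H&E alone carries substantial information separating the two diseases, as defined by consensus diagnosis. Your biopsies predate treatment, patients never straddle folds, and the signal would have survived a change of hospital. I did pause over tiling edge to edge, since that brings in blank glass and bone. But to inflate the score, those tiles would need to track diagnosis for some nonbiological reason, and both groups share an archive, period and scanning setup. Attention pooling should largely ignore them. Megakaryocyte morphology and cellularity also give the model real differences to find. Report confidence intervals, because with 26 patients a small external dip is well within sampling noise.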